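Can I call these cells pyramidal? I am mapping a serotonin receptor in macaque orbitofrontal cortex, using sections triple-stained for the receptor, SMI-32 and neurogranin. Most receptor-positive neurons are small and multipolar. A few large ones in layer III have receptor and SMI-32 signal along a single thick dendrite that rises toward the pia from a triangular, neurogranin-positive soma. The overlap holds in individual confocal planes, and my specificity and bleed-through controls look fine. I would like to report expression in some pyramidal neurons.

Yes, you can. The time to hold back is when a few large cells are called pyramidal purely because their dendrites stain with SMI-32. Limited, qualitative evidence indicates that this antibody also labels some large multipolar neurons, probably interneurons, so a receptor restricted to interneurons can appear to have a pyramidal subset.

Your description rules that out. The double-labeled dendrite is a dominant apical dendrite, and it belongs to a pyramidal soma containing neurogranin, an independent principal-cell marker. Shape and marker agree in the very cells that carry the receptor, so you need no further identity stains.

Go ahead with normal scoring. Apply a consistent receptor threshold based on your controls, count each soma once, and report the counts by layer and animal. Show one cell with its channels separated and the direction of the pia marked. "The receptor is expressed in a subset of layer III pyramidal neurons" is a fair sentence. If you give a percentage, state its denominator, since SMI-32 misses many pyramidal cells.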